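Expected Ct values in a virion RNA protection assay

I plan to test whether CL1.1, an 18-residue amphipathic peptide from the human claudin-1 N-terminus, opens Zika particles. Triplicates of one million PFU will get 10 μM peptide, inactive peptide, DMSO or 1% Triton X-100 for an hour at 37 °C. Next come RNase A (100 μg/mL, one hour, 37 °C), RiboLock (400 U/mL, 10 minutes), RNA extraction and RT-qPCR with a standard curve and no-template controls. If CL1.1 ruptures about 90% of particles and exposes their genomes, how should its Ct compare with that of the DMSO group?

The signal comes from genomes that remain protected during digestion. Free RNA in the stock is destroyed in every group, so rupturing 90% of particles should leave one tenth of the DMSO template, provided that exposed RNA is digested and protected RNA survives extraction.

One possible failure is inhibition of RNase A by the peptide. At 100 μg/mL and 13.7 kDa, the enzyme is about 7 μM, against 10 μM peptide, so inhibition is stoichiometrically possible, but only with very tight binding. A short, membrane-seeking claudin peptide has no evident reason to bind that way. The enzyme is also in enormous excess: roughly 4 × 10^14 molecules in an assumed 100 μL face perhaps 10^8 to 10^10 genomes. Even 1% residual activity, equivalent to 1 μg/mL, should digest accessible RNA well within an hour. Inhibition would have to be virtually complete to matter, which is unlikely.

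The reagent that does run out is RiboLock. One unit half-inhibits about 5 ng of RNase A, so 400 U/mL handles roughly 2 μg/mL of the 100 μg/mL present. Most of the enzyme therefore remains active until extraction. However, intact particles continue to shield their RNA during that wait, and ordinary guanidinium or phenol-guanidinium lysis denatures the enzyme as it opens them. Any modest loss at that point should be proportionally similar in both groups and leave their Ct difference unchanged. The shortfall would matter with a gentle, non-denaturing lysis.

CL1.1 should therefore give a Ct about 3.3 cycles higher than DMSO, since log2(10) is 3.32, or about 3.6 cycles higher at 90% amplification efficiency. The standard curve should show about 10% as much RNA remaining. The inactive peptide should match DMSO, while Triton should give a later Ct still or no detectable signal.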